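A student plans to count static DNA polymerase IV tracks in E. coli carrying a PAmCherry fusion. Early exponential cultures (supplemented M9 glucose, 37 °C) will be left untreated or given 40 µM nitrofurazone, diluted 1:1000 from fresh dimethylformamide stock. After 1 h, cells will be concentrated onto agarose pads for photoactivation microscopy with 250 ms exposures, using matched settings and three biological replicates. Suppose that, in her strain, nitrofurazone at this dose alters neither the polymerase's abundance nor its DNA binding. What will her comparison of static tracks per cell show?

At 250 ms per frame, freely diffusing polymerase blurs into the background, while DNA-bound molecules appear as sharp, stationary spots. Static tracks per cell therefore depend on how many fusion molecules are present, what fraction are bound, and how efficiently they are activated and detected. Nitrofurazone changes neither of the first two in this strain, and matched settings should keep the third comparable.

The treated cultures do also receive dimethylformamide, which the untreated ones lack. Could the solvent stress cells enough to increase binding? A 1:1000 dilution gives 0.1% by volume, a routine carrier level well below the roughly percent-level concentrations at which E. coli growth begins to suffer. To add static tracks, it would have to induce the SOS response or stall replication appreciably within an hour, and there is little reason to expect either from so little fresh solvent. Adding the same amount to the control is easy, but should not change the outcome.

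Both groups will still contain static tracks, from basal DNA binding and some fluorescent background. Counts will vary considerably between cells, so the comparison should be made across the three biological replicates.

**She will find about the same number of static tracks per cell in treated and untreated cultures**, with a ratio near one and any difference consistent with replicate variation.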